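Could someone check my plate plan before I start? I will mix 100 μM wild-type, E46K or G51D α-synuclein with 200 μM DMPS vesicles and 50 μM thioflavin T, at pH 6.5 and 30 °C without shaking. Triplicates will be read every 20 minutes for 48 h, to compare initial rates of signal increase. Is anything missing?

Giving mutants only as long as wild type needs can pass off a delay as a loss of function. Weakly interacting proteins in droplet assays, for example, can look unable to condense when they just need the night. With your system, the danger lies in ranking eventual signals: slow variants can stall for 200–300 h, then become 50 or more times brighter than wild type.

You are measuring initial rates, though, and short runs are suitable for those. The whole interval of interest falls inside your recording.

Go ahead with 48 h. Fit the early slope of each well, compare the replicates, and report any flat trace as having no measurable initial increase.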